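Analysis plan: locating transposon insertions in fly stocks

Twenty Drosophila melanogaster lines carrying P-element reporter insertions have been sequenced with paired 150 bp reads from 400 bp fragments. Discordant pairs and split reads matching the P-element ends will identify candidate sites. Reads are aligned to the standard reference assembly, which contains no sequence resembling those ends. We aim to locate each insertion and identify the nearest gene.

We will use standard calling without added masks. Masks matter when resident sequences resemble the element sought. Alu searches, for example, exclude 200 bp around the ancestral 7SL RNA loci and keep pair-only calls one fragment length from reference Alus, while exempting long split reads from the latter rule. Our reference has nothing resembling the P-element ends, so neither source of confusion exists. We will therefore cluster uniquely anchored pairs, refine junctions with split reads, assign the nearest gene, and confirm each site by junction PCR.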